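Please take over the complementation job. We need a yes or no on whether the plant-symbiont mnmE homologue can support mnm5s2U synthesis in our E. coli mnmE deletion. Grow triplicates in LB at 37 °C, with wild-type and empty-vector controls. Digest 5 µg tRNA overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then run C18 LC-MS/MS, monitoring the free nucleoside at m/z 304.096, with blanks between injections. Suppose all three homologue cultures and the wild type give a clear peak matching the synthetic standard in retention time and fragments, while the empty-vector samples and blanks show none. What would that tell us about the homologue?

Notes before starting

I need to be clear about what this peak would depend on. MnmE works with MnmG to install the side chain at the wobble uridine, MnmC finishes it, and the sulfur arrives separately through MnmA. My deletion strain should retain those other activities, so it can make s2U but lacks the step leading to mnm5s2U. The product is therefore a fair readout of the missing function. A foreign protein might fail to partner with E. coli MnmG, but that would only complicate a negative result.

Could I be looking at some other molecule? Protonated mnm5s2U fits 304.096, and although mass alone would be weak evidence, matching retention time and fragments against the synthetic standard is persuasive. Neither s2U nor the nm5 and cmnm5 intermediates share that mass. Overnight digestion might lose some thiolated nucleoside, but losses cannot create the methylaminomethyl group, and the wild type shows that the compound survives.

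Could genuine nucleoside come from somewhere else? LB contains yeast extract, and digestion enzymes can carry material from their production hosts. However, the empty-vector samples see the same medium and enzymes and show nothing. That also argues against residual activity or a bypass in the deletion background. Carryover from the standard or wild type should appear in the intervening blanks, which are clean, and a stray contamination would hardly select all three homologue cultures while sparing every negative control.

Plasmid expression might let a sluggish enzyme look respectable, and detecting a peak does not establish wild-type modification levels. But I have been asked whether it can support synthesis in this strain, which does not require equal efficiency or proof of its role in the symbiont.

On those results I would report yes, with high confidence: the homologue supplies enough MnmE function to support mnm5s2U synthesis in the E. coli deletion, working with the host's remaining pathway. I will run the job as written, and I see no need for extra controls.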